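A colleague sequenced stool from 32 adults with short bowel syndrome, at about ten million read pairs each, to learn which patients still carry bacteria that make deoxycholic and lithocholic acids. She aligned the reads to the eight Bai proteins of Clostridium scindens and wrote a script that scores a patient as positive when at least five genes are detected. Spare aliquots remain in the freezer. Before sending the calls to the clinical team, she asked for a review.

The scoring rule needs replacing. In short bowel stool, baiA, baiB, baiCD, baiF and baiH can all turn up where secondary bile acids are almost absent, and those five alone satisfy her script. They belong to large enzyme families, so bacteria without the pathway probably supply the matches. Their agreement is no safeguard. The call should rest on baiE, as follows.

First, expand the references for all eight proteins to include uncultured Oscillospiraceae (CAG:103 and UBA11811), Dorea sp. AM58-8 and Eubacterium sp. c-25, with homologs as decoys. The Oscillospiraceae can supply most human gut baiE, so a negative against C. scindens alone is unreliable. Simply lowering the identity cutoff could admit baiE-like genes from outside complete operons.

Second, realign, starting at 80% identity over 30 residues and requiring two independent fragments per gene. Read the sample-by-gene table before combining anything, looking for genes that stay common when the rest are missing.

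Third, score baiE with either baiG or baiI as positive, confirming that the five common genes are there too. Score a sample negative when baiE, baiG and baiI are all undetected. Mark other patterns uncertain and inspect their alignments, since real producers can lack baiG or baiI. If the clinicians need a yes or no, baiE decides.

Fourth, check depth. Expected fragments are roughly read pairs × carrier abundance × gene length / genome length. At her depth, a carrier at 0.1% with a 3.5 Mb genome yields about 1.4 fragments of a 500 bp gene, so rare carriers are easily missed.

Finally, measure bile acids in some frozen aliquots, including any with baiE but neither supporting gene. Positives should hold substantial deoxycholic and lithocholic acids, and negatives mostly primary bile acids. This matters because the marker choice has little evidence behind it and the cutoffs are only suggestions.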